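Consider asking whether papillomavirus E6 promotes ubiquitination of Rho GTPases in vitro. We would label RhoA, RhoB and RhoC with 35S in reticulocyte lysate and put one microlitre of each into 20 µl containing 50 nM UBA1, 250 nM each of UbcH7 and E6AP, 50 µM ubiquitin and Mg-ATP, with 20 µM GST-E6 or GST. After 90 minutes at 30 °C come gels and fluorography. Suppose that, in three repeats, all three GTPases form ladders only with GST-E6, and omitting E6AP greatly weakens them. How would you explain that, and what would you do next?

My first thought is that E6 is redirecting E6AP, as it does with p53. The GST control ties the ladders to E6, and their weakening without added E6AP identifies the ligase. Reticulocyte lysate contains some E6AP, which would explain the residue.

Could something else in the lysate be required? It is diluted twentyfold, but a partner such as RhoGDI could still outnumber the trace of labelled GTPase, so dilution alone doesn't exclude a bridge. However, that would change how the substrate is recognised, while leaving the dependence on E6 and E6AP intact. A separate lysate ligase doing most of the work fits poorly with the need for added E6AP.

I would therefore explain the result as E6 promoting E6AP-dependent ubiquitination of all three GTPases in vitro, probably through a feature shared by these closely related proteins. Direct recognition is the simplest model, but it needs its own test.

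Next I would use purified RhoA with purified enzymes, with and without unprogrammed lysate, including catalytically inactive E6AP and an E6 titration well below 20 µM. Ladders without lysate would establish a direct substrate, whereas rescue by lysate would point to a cofactor or a modification such as prenylation. Then I would examine Rho ubiquitination and turnover in E6-expressing cells.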